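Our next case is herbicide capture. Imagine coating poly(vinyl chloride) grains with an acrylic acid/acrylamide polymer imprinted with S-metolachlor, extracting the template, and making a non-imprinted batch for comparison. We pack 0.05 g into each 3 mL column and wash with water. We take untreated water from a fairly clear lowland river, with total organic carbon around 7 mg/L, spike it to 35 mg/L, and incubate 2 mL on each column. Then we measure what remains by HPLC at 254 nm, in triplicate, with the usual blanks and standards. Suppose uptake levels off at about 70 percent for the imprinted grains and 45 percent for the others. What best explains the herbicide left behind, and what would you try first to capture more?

I'll begin with the mass balance. Each column receives 70 µg of herbicide, and the imprinted grains retain 49 µg, about 1 mg/g, leaving 10.5 mg/L. That is a substantial load for a thin coating.

Could river colloids or organic matter block the sites? The sample brings only 14 µg of organic carbon, mostly in material poorly matched to the cavities, and fairly clear water carries little sediment. It would have to displace 21 µg of herbicide to explain the whole remainder, so I expect only a minor contribution.

What else do the materials do? PVC adsorbs some herbicide, contributing to the non-imprinted 45 percent, while washing and river water swell and ionize both coatings. Leached template, monomer or additives could absorb at 254 nm, but chromatography and blanks should expose anything approaching 10 mg/L of apparent herbicide.

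Since uptake has levelled off, my best explanation is equilibrium with a limited number of good binding sites at this high loading. I would first use more imprinted sorbent for the same 2 mL. Assuming constant partitioning, rough estimates are 82 percent capture with 0.10 g and 90 percent with 0.20 g. Filtering or incubating longer should add little.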